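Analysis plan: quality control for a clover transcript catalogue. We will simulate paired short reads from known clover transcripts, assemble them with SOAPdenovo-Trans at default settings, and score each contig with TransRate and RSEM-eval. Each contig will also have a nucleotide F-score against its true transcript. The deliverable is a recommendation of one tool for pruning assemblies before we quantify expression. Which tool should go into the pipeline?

The usual choice would be the tool with the higher Spearman correlation with F-score over all contigs, but that winner can be decided by the bottom-scored contigs, some of which are accurate. In assemblies of this kind, including them puts RSEM-eval behind TransRate, and removing them reverses the order.

We will therefore plot each score against F-score and locate the bottom bands, starting from TransRate's minimum and RSEM-eval scores at or below zero. We will calculate both correlations on all contigs, then again after excluding every contig flagged by either tool. Both comparisons will be reported, with the rule, counts and paired bootstrap intervals for the differences, because the filtered one selects on the scores under test.

Why accurate contigs score so low is unsettled, so we will inspect them before pruning. A confirmed duplicate with no reads can go. Unique sequence with a few reads of its own stays, since deleting it would lose a real transcript.

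If ranking and gap hold, we will adopt the leader. Otherwise we will report the dependence and approve neither tool for automatic pruning until that inspection is done.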